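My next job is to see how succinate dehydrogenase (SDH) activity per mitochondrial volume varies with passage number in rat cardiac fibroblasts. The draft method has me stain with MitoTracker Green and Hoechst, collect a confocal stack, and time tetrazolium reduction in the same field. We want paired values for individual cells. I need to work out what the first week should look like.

I should start by testing whether the staining changes the SDH rate. MitoTracker Green loading can lower that rate in cultured cells even after thorough washing, though whether it does so in these fibroblasts is unknown.

Across a few independent cultures, I'll prepare three sets of sister wells. One stays unlabelled, one gets the full stain, and one gets a mock loading with solvent, Hoechst and washes but no MitoTracker. All get identical imaging. I'll then compare the linear slopes of optical density at 570 nm, leaving out nuclei and including a succinate-free control.

If only the dyed wells fall, I'll try matrix-targeted GFP and check it against untransduced cells. Separate dishes wouldn't give me paired values. If the mock wells fall too, I'll change the loading procedure and retest. If neither falls, the dye can stay under those conditions.

Whichever label passes, I'll use it at every passage, as different labels can give different volumes. Then I'll divide each cell's rate by the fraction of its volume that is mitochondrial.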